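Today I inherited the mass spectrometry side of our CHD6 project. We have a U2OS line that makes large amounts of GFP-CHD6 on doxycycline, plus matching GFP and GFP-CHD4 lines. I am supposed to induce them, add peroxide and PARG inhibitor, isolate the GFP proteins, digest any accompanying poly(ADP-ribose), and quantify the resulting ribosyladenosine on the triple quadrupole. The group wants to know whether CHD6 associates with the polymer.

Where does my analyte come from? The induced cells have to make it, and high CHD6 sharply lowers their PAR output, probably by changing antioxidant defenses. Blocking degradation won't replace missing synthesis. A tiny peak could therefore mean either poor binding or nothing to bind, and instrument sensitivity can't separate those.

So my first samples should be whole-cell material. I'll give the induced lines 5 µM PARG inhibitor for an hour, with or without 1 mM peroxide, and compare total PAR. If the CHD6 line responds like the GFP line, the original plan stands.

If its response collapses, as I expect, I'll make PAR the bait. I'll skip peroxide, prepare extracts with protease, PARP and PARG inhibitors, and mix 2 mg of each with 5 µL of streptavidin beads carrying biotin-PAR or just biotin. After two hours in the cold, I'll wash, elute, and run a GFP western alongside the inputs. I need CHD4 on the PAR beads alone and free GFP on neither. If CHD6 follows CHD4, I can report association, though claiming direct contact would take purified protein.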